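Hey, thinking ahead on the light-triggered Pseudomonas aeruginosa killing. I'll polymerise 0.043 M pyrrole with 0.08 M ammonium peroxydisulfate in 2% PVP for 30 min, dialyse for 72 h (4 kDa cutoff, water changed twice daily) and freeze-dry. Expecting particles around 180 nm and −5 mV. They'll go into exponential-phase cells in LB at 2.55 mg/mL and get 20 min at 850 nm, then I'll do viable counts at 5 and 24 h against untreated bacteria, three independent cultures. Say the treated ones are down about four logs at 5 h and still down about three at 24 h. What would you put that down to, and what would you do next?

My first thought is that polypyrrole absorbs strongly at 850 nm, so a dark suspension could reach lethal temperatures under enough light. But untreated bacteria lack both particles and light, so I need to consider what else goes in with the powder.

Peroxydisulfate, leftover pyrrole and the acid from polymerisation could all harm cells. They are small, though, and about six water changes over 72 hours should remove nearly all of them, while LB would consume traces of oxidant. PVP probably stays inside the membrane and makes up much of the dried mass, but it is benign at this dose. Polypyrrole can release dopant acid, though I estimate only around a millimolar, too little to make LB lethal. At −5 mV with a PVP coat, the particles are also poor candidates for cationic membrane disruption. I can't see those effects plausibly adding up to four logs, and freeze-drying adds nothing toxic.

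What makes me pause is the LB after the light goes off. Heating ends within minutes, and even a few recovered survivors could fill warm, aerated broth overnight. Heat injury delays growth, and the gap is narrowing, but three logs at 24 hours is a lot to explain by lag alone. I would want to know the holding temperature and absolute counts before claiming lasting activity.

I'd put the main drop down to photothermal killing, with the 24-hour deficit a separate point to check. Next I'd run particles in the dark, light alone, and a particle-free water-bath treatment matching the measured temperature curve, counting immediately as well as at 5 and 24 hours. I expect the first two to resemble untreated cultures and matched heating to reproduce much of the kill. If only the illuminated particle cultures stay suppressed, I'd inoculate fresh cells into their particle-free supernatant to test for an inhibitor released during heating.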